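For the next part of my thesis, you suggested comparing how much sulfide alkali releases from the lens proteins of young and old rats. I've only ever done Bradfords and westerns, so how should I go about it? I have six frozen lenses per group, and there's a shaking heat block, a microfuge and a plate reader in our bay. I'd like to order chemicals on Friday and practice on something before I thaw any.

I'd release the sulfide in hot trisodium phosphate, which tends to be more reproducible than sodium hydroxide, trap it with zinc and measure it as methylene blue. Order trisodium phosphate, SDS, zinc acetate, hydrochloric acid, N,N-dimethyl-p-phenylenediamine sulfate, ferric chloride, sodium sulfide nonahydrate and lysozyme. Skip the ascorbate in some recipes, since release needs no reductant and it can lower the yield in hot alkali.

Practice these starting conditions on 25 to 100 µg lysozyme until the response is linear and triplicates agree within 10%.

1. Homogenize each lens in 1 mL cold PBS without reducing agents. Keep the insoluble material, which increases with age, and Bradford an aliquot dissolved in urea.
2. To 200 µg protein in 50 µL, add 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS to keep protein dissolved, and 15 µL of 10% zinc acetate (about 40 mM final). Add zinc before heating or most sulfide is lost. Shake in screw-cap tubes at 95 °C. Try 30, 45 and 90 minutes, then fix a time on the plateau, probably 45.
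3. Cool, add 1 mL water, spin at 12,000 g for five minutes, and gently wash the pellet three times with PBS.
4. Resuspend in 800 µL water. Add 100 µL each of 20 mM diamine in 7.2 M hydrochloric acid and 30 mM ferric chloride in 1.2 M acid, capping immediately.
5. After 20 minutes in darkness, spin and read at 665 nm against 0 to 40 nmol sulfide processed identically.

Wear goggles and use a fume hood, since acid liberates toxic hydrogen sulfide. Run both ages together with unheated controls, and report nmol per mg protein, counting each rat as one replicate.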